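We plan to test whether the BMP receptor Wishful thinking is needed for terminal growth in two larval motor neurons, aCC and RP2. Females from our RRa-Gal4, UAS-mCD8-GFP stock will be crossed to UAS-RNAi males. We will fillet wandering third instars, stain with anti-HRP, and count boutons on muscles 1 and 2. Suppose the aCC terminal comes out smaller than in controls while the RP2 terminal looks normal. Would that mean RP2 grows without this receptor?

Confirm that the knockdown takes effect in RP2 before concluding anything about that neuron. The reason follows from how a bouton count comes about.

A count can reflect loss of the receptor only if the neuron makes Gal4, Gal4 drives enough hairpin, and the protein falls. A normal terminal is therefore expected both when the receptor is dispensable and when it was never depleted.

Now follow the chromosomes. A homozygous mother passes on one driver-GFP chromosome, and the father supplies none. In third instars at 25°C, one copy labels essentially only aCC, on muscle 1. Two copies add RP2, on muscles 2, 9 and 10. Your cross may thus barely target RP2, which would give exactly the supposed result.

The argument cannot be reversed to prove that RP2 is untouched. One copy probably supplies too little Gal4 there, but the second chromosome also doubles the reporter and may merely make weak expression visible. The driver also reaches RP2 in late embryos and first instars, apparently even with one copy.

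This leads to four steps.

1. Results differ between labs, so rear one-copy and two-copy larvae in parallel. Stain third instars for GFP and HRP, and count RP2-positive hemisegments at identical settings.
2. If RP2 appears mainly with two copies, use homozygotes to see it. If it appears with one, your cross is not aCC-only. If only aCC appears in both, homozygosity is not enough.
3. Measure receptor depletion in RP2 in the actual RNAi genotype, for example with a validated antibody.
4. If depletion fails, first try the hairpin with two driver copies. Measure again, since you may have gained only visibility.

Keep the outcross for aCC, scored against driver × w1118 larvae with matching driver and reporter dosage. Interpret a normal RP2 terminal only in a genotype where you have shown depletion.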